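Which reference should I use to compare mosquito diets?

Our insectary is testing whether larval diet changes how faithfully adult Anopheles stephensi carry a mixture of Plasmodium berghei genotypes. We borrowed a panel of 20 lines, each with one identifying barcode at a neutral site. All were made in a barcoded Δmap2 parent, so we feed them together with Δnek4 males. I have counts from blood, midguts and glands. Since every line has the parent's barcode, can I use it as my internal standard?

Only if it stays constant, and this one may not. Deleting map2 to remove fertile males may also handicap the offspring that inherit the deletion. Its barcode can be a steady half of the reads in blood, yet lower and very uneven in oocysts and gland sporozoites. Dividing by it would inflate all 20 lines by a different amount in each cage, which could pass for a diet effect.

Work out parent reads / (parent reads + identifying reads) separately for every cage and tissue. Provided each line has exactly those two barcodes, you should get 0.5. Plot the individual values by diet, using the spread among blood samples as your yardstick. The Δmap2 effect is thinly documented and its size in your mosquitoes is unknown, so this plot matters.

If the mosquito values sink or jump around, don't assume the sequencing failed. Move the panel to Δhap2, after checking a small cross through to the glands on both diets. For now, express each line as a fraction of identifying reads alone, compare that with its blood input, and keep your conclusions tentative.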